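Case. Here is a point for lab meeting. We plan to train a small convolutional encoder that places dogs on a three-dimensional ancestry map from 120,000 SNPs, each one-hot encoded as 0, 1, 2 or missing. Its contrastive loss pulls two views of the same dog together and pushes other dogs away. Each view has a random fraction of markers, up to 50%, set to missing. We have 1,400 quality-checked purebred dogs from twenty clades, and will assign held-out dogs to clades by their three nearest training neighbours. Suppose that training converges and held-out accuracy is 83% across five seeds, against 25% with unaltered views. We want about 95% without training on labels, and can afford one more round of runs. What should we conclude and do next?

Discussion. Let's follow one dog through training. Its genotype is copied twice, and each copy loses up to half its markers. Even at the heaviest masking, about 30,000 markers survive in both, and every one agrees. The encoder therefore learns that a dog with gaps is still the same dog. Given the rise from 25% to 83%, that is a useful lesson, presumably because it forces reliance on many correlated markers.

Now a held-out dog arrives. It has passed quality checks, so it has few gaps, but it differs from its clade mates at thousands of called genotypes. Training has never asked the encoder to overlook that kind of difference. Missingness has its own input channel, and a 1 in place of a 0 has only ever signalled another dog to push away. So the map may be giving individual variation room that we need for ancestry.

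Could something simpler explain the shortfall? Training converged and we have five seeds, so more epochs or better luck seem unpromising. Unmasked test dogs might look unfamiliar, but the variable masking already supplies nearly complete views. Three dimensions could be tight, yet they can hold twenty separate clusters, and adding more sacrifices the map we want. Heavier masking would make the task harder, but the views would still never contradict each other.

That points to changing some calls. Independently in each view, we could move a random fraction of genotypes by one allele, turning 0 or 2 into 1, and 1 into either homozygote, before masking as usual. The views would then crudely resemble relatives, with no labels involved. Too much alteration risks blurring neighbouring clades, so I would try caps of perhaps 5%, 20% and 40%, choosing among them on a validation split of the training dogs before scoring the held-out set.

I'm fairly confident that 83% is not the method's ceiling, though much less sure of reaching 95%. Let's spend the last round on masking plus random genotype changes, keeping the encoder, loss and seeds as they are.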